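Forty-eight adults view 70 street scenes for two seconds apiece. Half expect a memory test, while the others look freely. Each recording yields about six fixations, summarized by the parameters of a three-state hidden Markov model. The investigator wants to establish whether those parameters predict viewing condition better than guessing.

Six fixations constrain three states poorly, so an optimizer started at random can settle on different solutions. The parameters therefore depend on both data D and seed s. Accuracy averaged over scenes inherits that dependence and can be written A(D, y, s), where y denotes labels.

A permutation test varies y alone. It consequently says nothing about s, which can move a small effect across the significance threshold.

It follows that s must vary too. Prespecify S ≥ 10 seeds and refit everything, ordering states consistently. Cross-validate each scene using one principal component, estimating all preprocessing within training folds and across conditions. Apply the same B ≈ 2,000 participant-level shuffles to each seed. Uninformative labels should yield about 50%, so a substantial excess suggests leakage. Report each seed's mean, median, chance level and p, treating conflicting verdicts as fragility.

A reasonable but unvalidated overall test averages A over seeds. If b shuffled averages reach the observed average, p = (1 + b)/(1 + B). Increase S until the between-seed standard deviation divided by √S is small beside the margin over chance.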